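Can an analysis find something that its settings forbid? Rapid enzyme digestion of bacterial proteins can leave long fragments with several sites uncut. A database search permitting only two such sites never considers them, and its results give no hint of the omission.

A scalp test of hearing has a similar blind spot if it checks only a modulated tone's central frequency. Some healthy people show only a side-frequency response, perhaps through encoding differences or noise. Both procedures mistake the commonest form for the only one.

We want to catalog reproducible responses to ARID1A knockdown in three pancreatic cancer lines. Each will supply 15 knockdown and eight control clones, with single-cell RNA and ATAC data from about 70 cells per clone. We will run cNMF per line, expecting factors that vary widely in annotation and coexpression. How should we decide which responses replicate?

We must define a match, and a definition borrowed from typical cases will systematically miss the others.

| Part | Digest | Hearing | Factors |
|---|---|---|---|
| Tempting rule | Two uncut sites at most | Central frequency | Shared genes or pathway |
| Excluded case | Long fragment | Side response | Cells responding differently |
| Undercounted | Peptides | Responders | Heterogeneous clones |

Matching gene lists could thus make a common response seem irreproducible. Unlike side frequencies, the alternative genes cannot be listed beforehand, so we must match behavior.

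An unenriched, weakly coexpressed factor can be a variability axis, probably uniting cells that derepress different genes. It need not appear in every line. In each, ask whether:

- Its top 5% of cells are less alike than those of factors from 30 gene-wise shuffles.
- Its usage correlates with clone dispersion more strongly than theirs does.
- The associations survive depth matching and hold among knockdowns alone.
- Clone usage rises with ATAC peak entropy.

Where these agree across lines, record replicated variability, however little the gene lists overlap.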